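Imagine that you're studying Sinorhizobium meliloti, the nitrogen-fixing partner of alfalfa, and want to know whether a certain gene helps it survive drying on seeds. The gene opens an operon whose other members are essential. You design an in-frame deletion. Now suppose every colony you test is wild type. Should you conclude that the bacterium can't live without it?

You shouldn't, because the obstacle could be your allele. In Pseudomonas aeruginosa, a nonessential gene ahead of essential ones can defy clean deletion yet tolerate a resistance cassette transcribed in the operon's direction. We have that from uncounted bench work on one gene, so in a rhizobium, treat it as something to prepare for.

Make both versions, resolve them without antibiotic, and genotype about fifty colonies apiece. If the clean deletion appears, check downstream expression and proceed. If it doesn't, try the retained cassette, and include a strain complemented with your gene alone in the drying assay.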